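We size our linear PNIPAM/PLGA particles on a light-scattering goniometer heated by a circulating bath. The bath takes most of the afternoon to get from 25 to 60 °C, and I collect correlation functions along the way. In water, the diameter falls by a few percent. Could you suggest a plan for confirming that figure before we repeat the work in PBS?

Small decreases like this can arise when uncrosslinked PNIPAM creeps through its transition. Slow heating leaves larger particles, and holding them hot in water does not undo that.

Measure at 25 °C, remove the cell, preheat the bath to 60 °C and reinsert it. Aim for at least 10 °C/min, checked with a probe in a dummy cell. Read about 30 seconds after the sample reaches temperature, and report the reduction with that rate. Locate the transition in a separate stepped run. PBS allows hours of aggregation, so read promptly and record the medium and elapsed time.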